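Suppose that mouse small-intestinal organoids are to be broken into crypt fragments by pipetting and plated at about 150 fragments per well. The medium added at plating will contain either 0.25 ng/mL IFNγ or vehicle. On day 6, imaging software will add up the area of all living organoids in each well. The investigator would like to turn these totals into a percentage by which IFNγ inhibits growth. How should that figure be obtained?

A percentage taken straight from the totals would count organoids that never formed as organoids that grew slowly. Writing out where the total comes from shows why.

Let N be the number of fragments seeded, p the fraction that become viable organoids, and a their mean area on day 6. The total area is T = N × p × a. With equal seeding, and with i marking IFNγ and v marking vehicle,

Ti / Tv = (pi / pv) × (ai / av).

The growth question concerns the second factor, so the totals answer it only when the first factor is close to one. Yet IFNγ added within five minutes of mechanical passaging can lower p at an otherwise tolerated dose. As a matter of arithmetic, half as many organoids of normal size give the same total as a normal number at half the size.

Using mean area alone does not fully repair this. If some fragments are lost, those remaining need not be representative, and the two means could describe different starting populations. The experiment itself has to keep p alike in both arms. In these organoids at 0.25 ng/mL, a 90-minute wait does so, although the reason for the early sensitivity is not settled. This gives the procedure.

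1. Plate every well in normal growth medium, and count N.

2. After 90 minutes, add IFNγ to 0.25 ng/mL, or add vehicle.

3. On day 6, count the viable organoids, n, and calculate p = n / N and a = T / n for each well.

4. Confirm across replicate wells that pi / pv is near one. If it is clearly lower, try a 24-hour wait and a lower dose.

5. Calculate the percentage reduction in organoid size as 100 × (1 − ai / av).

This figure leaves out the earliest effects of IFNγ, so a question about establishment or acute injury would call for immediate dosing. Since the question here is growth, dose at 90 minutes and report the size reduction with the count ratio beside it.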